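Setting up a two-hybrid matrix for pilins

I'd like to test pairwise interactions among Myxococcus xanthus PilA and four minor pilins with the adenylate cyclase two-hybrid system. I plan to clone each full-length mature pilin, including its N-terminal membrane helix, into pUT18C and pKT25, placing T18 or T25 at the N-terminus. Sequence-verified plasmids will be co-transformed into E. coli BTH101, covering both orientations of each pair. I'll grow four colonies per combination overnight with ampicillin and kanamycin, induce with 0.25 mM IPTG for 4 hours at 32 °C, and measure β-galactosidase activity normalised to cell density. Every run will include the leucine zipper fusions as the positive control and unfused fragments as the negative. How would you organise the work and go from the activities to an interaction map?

Let's draw the inner membrane first, because we need both cyclase fragments in the cytoplasm. A pilin sits with its N-terminus facing inward, its helix crossing the membrane and its head in the periplasm. Our N-terminal fusions therefore put T18 and T25 on the correct side, while the heads can form their disulfides outside. Using mature sequences also removes the prepilin cleavage site, so processing shouldn't detach the tags.

Could the similar helices give signal simply by crowding together? To spoil the map, that background would have to approach the signal from real partners. We may get some, but helix packing is also how pilins normally associate, so it is no reason to remove them. The matrix will show whether partners are selective, and if one construct lights up with everything, we can check it against an unrelated membrane protein.

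So we can go ahead as planned. We make ten constructs and lay out a five-by-five grid, with T25 fusions as rows and T18 fusions as columns. That gives five self-pairs and ten different pairs in both orientations, or 100 cultures plus controls. If we split the work, we keep reciprocal pairs in the same run. We calculate density-normalised activity from the linear part of the reaction, confirm that the zipper is strongly positive, and express each combination relative to that run's negative. We fix a threshold beforehand, roughly four to five times background with agreement across colonies, and plot all 25 values as a heat map. Then we draw five nodes, with solid lines for pairs positive in both orientations, dashed lines for one orientation and loops for self-interactions. A construct that is negative throughout gets an expression check before we interpret it. The result maps which pilins can associate in the membrane, though the activities aren't affinities and don't by themselves give the order in the pilus.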